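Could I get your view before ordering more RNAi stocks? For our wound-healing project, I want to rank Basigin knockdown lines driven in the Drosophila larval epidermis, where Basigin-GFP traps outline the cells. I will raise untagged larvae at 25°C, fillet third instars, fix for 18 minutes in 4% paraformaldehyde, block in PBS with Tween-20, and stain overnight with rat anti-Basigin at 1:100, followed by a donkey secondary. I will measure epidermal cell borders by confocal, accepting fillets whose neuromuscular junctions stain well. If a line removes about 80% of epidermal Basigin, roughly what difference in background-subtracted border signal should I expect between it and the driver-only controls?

An 80% loss of protein gives an 80% loss of signal only if nearly all the control border signal is specific antibody binding. Your plan has not established that. The GFP traps support Basigin being at epidermal borders, but GFP reports without an antibody having to reach anything, and your experimental larvae are untagged.

The acceptance criterion does not fill the gap. Neuromuscular junctions lie on muscle exposed by filleting and pack a great deal of folded membrane into a small space. Their staining shows that the primary and secondary work. Epidermal borders are thin, closely apposed membranes, backed by cuticle, partly covered by muscle and partly sealed by septate junctions. Tween-20 permeabilises fixed tissue only mildly. A fillet could therefore pass your check while its epidermal Basigin goes essentially undetected. Overnight incubation helps diffusion but will not necessarily expose a masked epitope.

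The numerical consequence is serious. If specific binding supplies only a quarter of the measured border signal, an 80% knockdown lowers it by 20%. If it supplies none, strong and useless lines look identical. Subtracting nearby background removes diffuse haze, but neither removes nonspecific border staining nor recovers missing signal.

The other details concern me less. Eighteen minutes of fixation and a donkey secondary are ordinary choices. Driver strength at 25°C and protein persistence are already accounted for in your assumed 80% loss. Basigin in overlying muscle will survive epidermal RNAi, but confocal sectioning should largely exclude it.

Expect much less than an 80% drop, plausibly no measurable difference, because this stain risks missing epidermal Basigin even in controls. I am only moderately confident of that forecast, but certain that good junction staining cannot validate the borders. Rank your lines by loss of native Basigin-GFP border fluorescence against driver-only larvae carrying the same trap, and do not order stocks on the strength of this stain.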